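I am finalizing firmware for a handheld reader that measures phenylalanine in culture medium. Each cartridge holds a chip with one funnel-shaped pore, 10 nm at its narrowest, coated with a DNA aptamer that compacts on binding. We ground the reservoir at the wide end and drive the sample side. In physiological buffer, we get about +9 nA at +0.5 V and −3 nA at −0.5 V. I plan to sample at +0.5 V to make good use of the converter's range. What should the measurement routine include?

Have the routine measure at −0.5 V, and raise the amplifier gain to fill the converter. You want the low-current branch. That is usually positive bias in pipettes, but your wiring reverses the sign.

Compaction packs the DNA's charge more tightly, driving your 9 nA and 3 nA magnitudes further apart. It likely also makes the coating less permeable, pulling both down. The 9 nA reading thus receives opposing pushes and may hardly register phenylalanine, while the 3 nA reading is reduced twice over.

Program the reader to sweep each cartridge in blank medium, select the polarity with the smaller magnitude, and store that magnitude at 0.5 V as B. For each sample, compute S = |I|/B − 1, which should become more negative as phenylalanine rises. Convert S with a lookup table built from standards, and flag plateau values for dilution.

Your chip differs from the pipettes in which this behavior is known, so retain whole sweeps during development. Confirm which polarity tracks concentration, and check that cartridges with scrambled DNA give no response.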